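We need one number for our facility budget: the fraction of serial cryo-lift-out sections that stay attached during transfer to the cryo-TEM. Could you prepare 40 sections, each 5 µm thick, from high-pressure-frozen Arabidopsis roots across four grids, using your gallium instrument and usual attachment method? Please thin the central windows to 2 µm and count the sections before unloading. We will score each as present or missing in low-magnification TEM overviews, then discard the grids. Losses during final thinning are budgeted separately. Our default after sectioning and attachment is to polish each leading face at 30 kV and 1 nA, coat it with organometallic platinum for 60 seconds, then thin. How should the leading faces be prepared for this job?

The required number is the fraction of sections that survive transfer in the usual workflow. A preparation step can therefore be dropped only if it has no bearing on how firmly the sections are held.

Polishing and coating the leading face are normally done to give smooth, even thinning. That benefit is unnecessary here. A 2 µm window tolerates considerable curtaining and edge erosion, and a rough section is as easy to score as a smooth one. Counting before unloading also separates milling losses from transfer losses. On those grounds, both steps appear dispensable.

However, omitting them also assumes that they act only on the leading face. At cryogenic temperature, the organometallic platinum precursor condenses on cold surfaces exposed to the gas stream, without being confined to a beam pattern. Because the 60-second coat is applied after attachment, it is expected to reach the sections, the adjacent grid bars and the junctions between them. It may bridge gaps and reinforce those junctions, or it may add stress. Thinning only the central windows leaves that material in place during transfer.

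The size of this effect has not been measured, but it acts on the very joints being tested. Uncoated sections could give a different loss rate, plausibly a higher one, and the overviews would not reveal the bias.

Polishing is more local, so it is the better candidate for omission. Yet it shapes the surface that receives the coat, and milling near the ends of a face can remove or redeposit material at the attachments. Nothing stated establishes that this is negligible. Skipping it would save some beam time at the risk of measuring a different joint, while dividing 40 sections on four grids between treatments would be too small a test to show equivalence.

The leading faces should therefore receive the full default preparation: polish each at 30 kV and 1 nA, coat with organometallic platinum for 60 seconds, and then thin the central windows to 2 µm.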